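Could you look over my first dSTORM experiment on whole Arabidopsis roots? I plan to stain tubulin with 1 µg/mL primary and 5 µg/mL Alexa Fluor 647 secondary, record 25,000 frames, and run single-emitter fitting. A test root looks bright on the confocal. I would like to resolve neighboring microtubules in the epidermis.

Cut the secondary about a hundredfold, and leave the primary alone. Cell walls force illumination deeper than TIRF, so at 5 µg/mL, out-of-focus glow and overlapping blinks can prevent reconstruction despite good confocal staining. Stain roots at 0.02, 0.04, 0.1 and 0.4 µg/mL, and take a dSTORM movie of each. Use whichever gives the finest localization precision while the filaments stay unbroken, probably 0.04-0.1 µg/mL. Experience varies between labs, so include a root at your original concentration to check that dilution helps in your hands.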